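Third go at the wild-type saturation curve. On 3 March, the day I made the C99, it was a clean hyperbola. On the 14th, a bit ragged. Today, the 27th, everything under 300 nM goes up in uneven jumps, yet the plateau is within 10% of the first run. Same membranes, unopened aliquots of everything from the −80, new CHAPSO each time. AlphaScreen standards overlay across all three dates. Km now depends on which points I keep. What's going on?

My best bet is the stored C99. Even in unopened aliquots at −80, it can stay highly active at saturation while the low points grow more erratic, especially after a week or so. The cause isn't proven, but Aβ probably aggregates, perhaps with C99, letting donor and acceptor beads bind different molecules in one clump. That inflates the signal most where product is scarce. Your steady plateau and standards largely clear the membranes and beads, but synthetic standards miss this artifact.

To check, titrate fresh and frozen C99 side by side in triplicate, at matched, measured concentrations. Serially dilute a few low-substrate reactions from each: concentration times dilution factor should stay constant. C99 competes for the N-terminal antibody, so keep it below 5 nM in the well and match it in the standards. If only the fresh prep gives a smooth curve and proportional dilutions, storage is to blame. Finding oligomers by size exclusion wouldn't settle it, since good C99 also self-associates.

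Less likely is loss to plastic during dilution, which also hits the low points but shouldn't worsen with time. If fresh C99 is ragged too, use low-binding tubes, keep detergent in every dilution and add the same volume of substrate buffer to each reaction.

For each real run, I'd make new C99, measure it, use it immediately and read the samples promptly, with any mutants prepared alongside so that age doesn't masquerade as a Km difference. Keep the frozen stock for activity checks at saturation. If you must store it for curves, avoid concentrating it, snap-freeze single-use aliquots in detergent and test whether 10% glycerol helps. Before each experiment, check that triplicates at 100 nM dilute proportionally and hold a steady ratio to those at saturation.

Don't report a Km from the 14th or 27th, whichever points you keep. Treat 3 March as provisional until two more fresh preps agree with it.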